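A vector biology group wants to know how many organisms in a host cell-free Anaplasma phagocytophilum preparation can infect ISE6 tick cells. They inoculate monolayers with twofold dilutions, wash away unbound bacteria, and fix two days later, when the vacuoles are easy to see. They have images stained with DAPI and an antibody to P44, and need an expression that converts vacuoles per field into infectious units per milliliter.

Anaplasma vacuoles do not fuse, so each marks one infectious unit until bacteria begin to leave. A volume V in milliliters, from a stock of titer T diluted D-fold, founds TV/D vacuoles. A field of area a in a well of area A therefore initially averages N = (TV/D)(a/A).

Later, the count becomes N minus emptied vacuoles plus secondary ones. Neither term is known, so both must be held at zero. Exocytosis requires bacterial protein synthesis, which chloramphenicol stops.

In RF/6A cells, release starts near 18 h, and untreated counts at 26 h run about fourfold low. There, the drug goes in at 16 h for fixation at 24 to 26 h. Those figures are not established for tick cells.

First transfer hourly supernatants onto fresh cells to find when infectious progeny appear. Then repeat the titration, adding 105 µM chloramphenicol about two hours before that time and keeping it on until fixation. Confirm that vacuoles are countable and full, without clusters of tiny neighbors. Only then does T = N(A/a)D/V hold.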